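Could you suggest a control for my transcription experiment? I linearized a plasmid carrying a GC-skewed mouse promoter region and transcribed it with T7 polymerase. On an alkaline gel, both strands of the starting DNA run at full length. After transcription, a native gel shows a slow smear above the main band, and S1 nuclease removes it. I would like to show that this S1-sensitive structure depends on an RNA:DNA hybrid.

Use the standard RNase H pretreatment. That control can mislead when an R-loop starts at a nontemplate nick, because the loose strand may fold on itself, leaving the template exposed to S1 once the RNA is gone. Your alkaline gel shows continuous strands, so the displaced DNA is held at both ends and should reanneal.

Split the transcribed sample, incubate with RNase H or buffer, and then run each with and without S1 beside untranscribed DNA. If RNase H removes the smear and S1 then has no further effect, conclude that the structure depends on a hybrid.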